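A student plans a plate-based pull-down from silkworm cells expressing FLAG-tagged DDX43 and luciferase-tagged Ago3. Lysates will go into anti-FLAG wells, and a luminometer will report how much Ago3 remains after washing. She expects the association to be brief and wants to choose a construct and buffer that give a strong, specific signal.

**Most people would first try the motif II E→Q mutant that traps Vasa's partner. Should she?**

No. Although DDX43 E→Q clamps RNA given ATP, it captures less Ago3 than wild type from unsupplemented lysate.

**What should go into her first wells?**

She should load wild-type lysate made with 1 mM EDTA, without magnesium or ATP. This improves the pair's recovery in one silkworm line.

**What belongs in neighboring wells?**

Nucleotide secures some helicase partners and dislodges others, so she should include magnesium plus ATP or AMP-PNP, with tag-only controls for each buffer.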